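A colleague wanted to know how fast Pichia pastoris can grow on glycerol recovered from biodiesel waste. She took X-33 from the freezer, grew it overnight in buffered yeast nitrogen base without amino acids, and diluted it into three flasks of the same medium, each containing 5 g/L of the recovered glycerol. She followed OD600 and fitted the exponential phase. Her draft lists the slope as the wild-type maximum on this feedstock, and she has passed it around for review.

The fitting is sound, but the slope may reflect how fast these cells make histidine, which would undersell the feedstock. Although sold as wild type, X-33 has a defective His4 enzyme (C557G) and grows slowly unless histidine is supplied.

She should repeat the run with 40 mg/L filter-sterilized L-histidine in both the overnight culture and the measurement flasks. Yeast need roughly 10–15 mg per gram of dry cells, so this covers about 2.5 g/L of biomass. Replicate flasks at 0 and 80 mg/L belong in the same run. From hourly readings, she can take µ as the slope of ln(OD) against time during exponential growth, and accept a dose once doubling it brings no gain. The size of the error on this glycerol is unknown, but 1 − µ(without)/µ(with) will give it.

The words "wild-type maximum" also need to change. X-33 inherited over 70 other mutations from GS115, and histidine corrects none of them. She should report "X-33 with histidine," state the dose, and measure Y-11430 (CBS7435) for a wild-type figure.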